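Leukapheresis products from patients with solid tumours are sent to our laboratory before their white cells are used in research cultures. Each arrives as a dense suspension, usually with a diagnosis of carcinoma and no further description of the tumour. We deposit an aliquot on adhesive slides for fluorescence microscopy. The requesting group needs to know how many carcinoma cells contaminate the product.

1. Use a two-layer cytokeratin stain. Ready-labelled cocktails, however broad their isoform coverage, can overlook about 90% of keratin-poor cells. Several secondaries per primary supply extra brightness.
2. Pair mouse IgG1 primaries with an IgG1-specific secondary and an IgG2a CD45 antibody, so leukocytes stay out of the keratin channel.
3. Fix and permeabilise to expose keratin. Stain at room temperature in PBS with 1% BSA, 0.05% Tween 20 and Fc block to limit background.
4. Apply unlabelled CK3-6H5, AE1 and AE3, initially at 5 µg/mL, for 30 minutes. Wash three times to remove free antibody.
5. Apply Alexa Fluor 488 anti-mouse IgG1 (10 µg/mL), CD45-PE 5B1 (about 1:11) and DAPI (0.5 µg/mL) for 20 minutes. Wash three times.
6. Count nucleated, keratin-positive, CD45-negative cells. Base settings on a dim line, donor cells and a no-primary slide, since bright controls hide misses.
7. Check linearity and recovery (100 × detected / spiked) with replicate spikes of about 10, 100 and 1,000 cells, because performance in this material is unproven. Keratin-free cells will escape regardless.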